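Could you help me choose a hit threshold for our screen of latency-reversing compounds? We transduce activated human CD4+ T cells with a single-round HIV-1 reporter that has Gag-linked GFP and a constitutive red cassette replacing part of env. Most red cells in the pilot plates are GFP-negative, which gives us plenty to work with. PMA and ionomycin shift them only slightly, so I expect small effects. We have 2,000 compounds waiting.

Fix the reporter before setting a threshold. Your cassette occupies the tat/rev intron, where it can deplete Tat and Rev, create artificial latency, and hide useful compounds.

Switch to a reporter with the cassette downstream of both second coding exons, accepting the loss of Nef and keeping env inactivated. Titrate both versions and compare double-positive cells as a fraction of all red cells at matched total infection, because higher doses reduce latency.

Findings vary between labs, so check tat/rev RNA against the parent vector. Then derive your threshold from the validated reporter's controls.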